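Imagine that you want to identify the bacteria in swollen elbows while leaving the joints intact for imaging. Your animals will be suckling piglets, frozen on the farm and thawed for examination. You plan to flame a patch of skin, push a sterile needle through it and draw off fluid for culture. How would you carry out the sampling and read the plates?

Your needle still has to cross the skin. When joints of thawed piglets are incised and swabbed, flame alone leaves roughly two thirds of cultures mixed. Putting 70% alcohol on first about halves that, leaving nearly a third. Those figures belong to swabs, and it is unproven that a needle does better, but the same preparation is your starting point. So apply 70% alcohol, flame for 2–4 seconds, then puncture, and keep count of your mixed cultures. Growth by itself doesn't demonstrate arthritis. Judge its purity and quantity alongside the joint lesions.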